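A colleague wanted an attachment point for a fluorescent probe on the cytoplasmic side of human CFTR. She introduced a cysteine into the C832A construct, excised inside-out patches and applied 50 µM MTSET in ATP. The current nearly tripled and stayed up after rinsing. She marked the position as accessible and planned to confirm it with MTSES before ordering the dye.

The detail that matters is C832A, which removes one cysteine and leaves the other native ones in place. MTSET can raise this construct's own current two- to threefold, with or without PKA, and the rise before PKA survives rinsing. Her trace could look the same if the new cysteine had never reacted. MTSES would confirm nothing, because just 50 µM inhibits this background strongly and irreversibly.

She should drop MTSES and treat plain C832A and her mutant identically. That means recording three minutes in 1 mM ATP, applying MTSET to a plateau, and washing with ATP present. For each patch, she should divide the leak-subtracted current after treatment by the current before it.

Only a ratio significantly above the parent's implicates her site. Responsive regulatory-domain positions can rise roughly ten- to twentyfold before PKA. A ratio matching the parent's leaves accessibility unknown, since labeling can be functionally silent.

Results differ between laboratories, so she should measure the background response on her own rig before buying the dye.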